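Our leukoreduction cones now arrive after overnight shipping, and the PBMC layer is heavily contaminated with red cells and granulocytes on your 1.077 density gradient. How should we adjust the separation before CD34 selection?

Keep the 1.077 gradient, but dilute more and deplete the granulocytes before spinning. Overnight they degranulate and become light enough to band with PBMCs, so changing the spin alone won't remove them.

Drain the cone, add RosetteSep granulocyte depletion cocktail as directed, and incubate for 20 minutes. It links granulocytes to red cells so that they pellet. Dilute to 100 to 120 mL with PBS containing 2% FBS and 2 mM EDTA, then layer 30 mL over 15 mL of medium per tube. Spin at 400 g for 30 to 35 minutes with the brake off. Keep everything at room temperature, since cold or overloaded gradients retain red cells.

Collect the interface narrowly and wash twice, once at 200 g for 10 minutes to remove platelets. If the pellet is still very red, lyse with ammonium chloride for 5 to 10 minutes. Treat clumps with DNase I at 100 µg/mL in EDTA-free buffer containing magnesium and calcium.

Without the cocktail, modest granulocyte carryover is usually manageable: filter at 30 to 40 µm, use Fc block, and run two successive CD34 columns. Split the first cone to compare both approaches by viable CD34 yield and purity.

Also ask the supplier to ship at room temperature in insulated packaging, because chilling makes the separation worse.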